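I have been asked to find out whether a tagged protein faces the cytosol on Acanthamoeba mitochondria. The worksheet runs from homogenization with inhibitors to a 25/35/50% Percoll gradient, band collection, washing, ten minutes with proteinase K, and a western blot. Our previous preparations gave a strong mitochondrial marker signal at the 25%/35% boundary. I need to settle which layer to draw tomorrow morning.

Proteinase K makes me pause, because mitochondria digested before a gradient can settle a step deeper, at 35%/50%, while staying intact. They probably lose attached light membranes that were buoying them up. On this worksheet, however, the enzyme goes in after the band has been collected. During the spin my mitochondria will be undigested, just like our previous preparations, so there is no reason for them to move. I will draw the 25%/35% band as usual, wash away the Percoll and inhibitors, and go on to the digestion and blot.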